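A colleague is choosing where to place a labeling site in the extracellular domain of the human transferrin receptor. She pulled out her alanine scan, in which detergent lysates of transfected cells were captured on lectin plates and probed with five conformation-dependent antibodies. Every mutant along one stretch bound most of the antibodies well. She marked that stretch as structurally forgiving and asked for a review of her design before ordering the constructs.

Hold the order until the stretch has been tested in cells. Mutants that bind well after solubilization and lectin capture can look misfolded while still in membranes. Stain fixed, permeabilized cells with the same five antibodies, titrated into the linear range, and include every mutant that passed. Read them by flow cytometry and subtract mock signal. In both assays, flag adequately expressed mutants whose binding falls below half of wild type for all five. The formats may well agree, but favor positions that pass in both.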